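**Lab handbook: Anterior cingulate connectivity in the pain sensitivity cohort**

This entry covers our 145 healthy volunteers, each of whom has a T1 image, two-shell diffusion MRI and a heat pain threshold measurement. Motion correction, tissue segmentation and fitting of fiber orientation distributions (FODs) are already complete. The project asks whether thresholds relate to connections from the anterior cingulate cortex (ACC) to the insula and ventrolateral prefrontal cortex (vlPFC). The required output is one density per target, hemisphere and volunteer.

Standard tracking often loses these connections because the cingulum, forceps minor and anterior thalamic radiation dominate the FODs they pass through. Step 5 is the essential correction.

1. **Track with the original FODs.** Look for lateral streamlines reaching the vlPFC and turning back through the extreme capsule to the insula. If they appear reliably, use them. Continue if they are scarce and the intervening FODs are mainly anterior–posterior.

2. **Mark the crossing on the template.** In the coronal slice at the cingulate sulcus's anterior tip, draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Raise a square on it and extend this equally forward and backward into a cube. Keep only white matter, avoiding the gray–white boundary, where alignment is poor.

3. **Align voxels and orientations.** Sample all FODs along the same few hundred directions, so that amplitudes are comparable.

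4. **Measure variability.** Calculate the standard deviation across volunteers, SD(v,d), for each voxel v and direction d.

5. **Reweight inside the region in native space.** Use F′(v,d) = F(v,d)/SD(v,d). Weak but consistent orientations can then compete with the large bundles.

6. **Keep cutoffs meaningful.** Floor near-zero deviations before dividing, and restore each voxel's total amplitude afterward. Both safeguards are untested, so check stability across floors and cohort halves. Refit spherical harmonics for MRtrix.

7. **Repeat anatomically constrained tracking with the same settings.** Take densities from probabilistic runs. Inspect routes deterministically, since probabilistic streamlines often end prematurely beside the narrow extreme capsule.

8. **Verify the change.** Probability should shift toward medial–lateral directions, and routes should match macaque tracing. Expect gains mainly in the insula and vlPFC, and possibly dorsolateral cortex. Uniform gains suggest flattened FODs.

9. **Report corrected and uncorrected densities.** Evidence is limited and lacks human ground truth. Multi-tissue deconvolution is untested, and it or higher b-values may change both the bias and the benefit.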